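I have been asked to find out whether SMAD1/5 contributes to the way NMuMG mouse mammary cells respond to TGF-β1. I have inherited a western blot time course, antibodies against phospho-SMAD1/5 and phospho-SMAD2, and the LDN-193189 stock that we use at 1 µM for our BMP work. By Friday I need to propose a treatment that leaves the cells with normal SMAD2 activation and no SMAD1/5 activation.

I should add 0.125–0.25 µM SB-431542 to the 1 µM LDN-193189. Alone, that dose of LDN-193189 abolishes the BMP response but only weakens TGF-β-induced SMAD1/5 phosphorylation, so I could underrate what SMAD1/5 does. One unproven explanation is that inhibited ACVR1 still presents SMAD1/5 to TGFBR1. A little SB-431542 removes the remainder while largely sparing SMAD2, whereas the usual 10 µM would block both arms.

I will harvest at the peak of the time course, probably around one hour. My lanes will be unstimulated cells and TGF-β1 with vehicle, each drug alone, both together, or 10 µM SB-431542. BMP4 with and without LDN-193189 will test the stock.

The evidence for the leftover signal is qualitative, so I will measure it from normalized bands as (inhibited − unstimulated) / (TGF-β alone − unstimulated). I want the lowest SB-431542 dose that brings this near zero for phospho-SMAD1/5 in the combination while leaving it near one for phospho-SMAD2. ID1 and ID3 induction should then drop sharply. If JUNB induction drops too, I have added too much.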